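Let a population multiply, and members that escape a handicap will gain on those that bear it. Take cells that continuously make a DNA base editor. Their edits are permanent, yet after about three weeks the edited fraction can drop, possibly because the editor is toxic and cells with little activity overtake the others.

Or take bacteria whose excess biofilm matrix makes their colonies wrinkly. Within two days, plenty can be smooth, probably through mutations that cut the cost. Count them all as wrinkly in an attachment assay, and you award one type another's performance.

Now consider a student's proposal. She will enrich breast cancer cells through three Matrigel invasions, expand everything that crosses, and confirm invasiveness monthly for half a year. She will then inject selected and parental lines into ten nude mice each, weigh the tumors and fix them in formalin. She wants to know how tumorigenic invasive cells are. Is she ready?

Look at where the multiplying happens. Her mouse is the long culture, and weighing a tumor is like counting colonies without examining them. Her smooth cells are parental-like ones that came through enrichment. If they flourish, she overestimates the invasive cells. And she has no colony shape to warn her.

So she isn't ready. A line can pass every monthly test and still contain many parental-like cells that go on to make nearly all its tumors and metastases. She needs a heritable marker, such as DNA content, confirmed by a copy-number difference. She must measure the selected cells' share of the inoculum, save tissue from every lesion before fixation, and measure that share again among human nuclei. She can then assign growth to whichever populations are actually there.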